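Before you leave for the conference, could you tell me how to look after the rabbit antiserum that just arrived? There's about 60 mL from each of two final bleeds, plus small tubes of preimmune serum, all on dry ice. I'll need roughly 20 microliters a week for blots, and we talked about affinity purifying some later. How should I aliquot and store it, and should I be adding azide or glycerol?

Keep the bulk at minus 80 °C without additives, and a small working aliquot in the fridge with azide. Everything can go straight into the freezer until you have time to divide it.

Thaw the bleeds overnight at 4 °C, mix gently but thoroughly, and spin out any precipitate at about 3,000 g for 15 minutes. Keep them separate, since titer and background can differ. From each, make ten 0.5 mL aliquots and freeze the rest in 5 to 10 mL portions for affinity purification. Use polypropylene tubes with room for expansion, labeled with rabbit, antigen and bleed date. Freeze the preimmune serum in 50 to 100 microliter portions.

For your working tube, add 1 microliter of 10% sodium azide to 0.5 mL, giving 0.02%. That covers about six months and should keep well at 4 °C. Azide is toxic and inhibits HRP, so leave it out of the secondary antibody buffer and anything for live cells.

Glycerol is only useful if you prefer a working stock at minus 20 °C. An equal volume keeps it liquid, and you then use twice as much per blot.

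On your first blot, try both bleeds at 1:1,000 and 1:5,000 beside the matching preimmune serum to see which deserves purifying. Split the stocks between two freezers if you can, because this serum is irreplaceable.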